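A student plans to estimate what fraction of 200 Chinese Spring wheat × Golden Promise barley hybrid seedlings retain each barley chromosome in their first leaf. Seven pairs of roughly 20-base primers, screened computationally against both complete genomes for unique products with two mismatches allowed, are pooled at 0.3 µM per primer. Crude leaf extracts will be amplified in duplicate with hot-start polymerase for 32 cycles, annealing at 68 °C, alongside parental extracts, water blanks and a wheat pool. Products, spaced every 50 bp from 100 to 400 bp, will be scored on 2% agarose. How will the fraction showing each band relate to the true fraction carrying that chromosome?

The first thing I would consider is whether a band could come from the wrong place, since wheat and barley are large, repetitive and related. A false product needs both primers to bind facing each other, close together, and to give nearly the expected size. Your screen against both actual parental genomes removes most candidates, and annealing at 68 °C strongly disfavours sites with more mismatches. Assembly gaps or new pairings within the pool could escape the screen, but a wheat-derived product would show in the Chinese Spring control. A same-sized product from another barley chromosome would be hidden, but is unlikely after that screening.

Dropout is the opposite concern. For 20-base primers, 68 °C is high, although workable with GC-rich sequences or a suitable polymerase and buffer. An unsuitable temperature would be obvious from missing bands in the barley control. Hybrid DNA contains roughly fourfold fewer copies of each barley target per nanogram, but that costs only about two cycles out of 32. Duplicates and the wheat pool should expose inhibitory extracts, which should be repeated before scoring.

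Barley chromosomes can also be lost or broken during development, so a band could represent only some leaf cells, or a fragment bearing the marker. Mosaic leaves still meet your definition of retention, although very rare carrier cells may be missed. Breakage can cause errors either way, but would have to be common to rival the sampling uncertainty, and whole-chromosome loss should dominate.

With the controls behaving, the fraction showing each band should closely match the fraction carrying that chromosome in the sampled leaf, with no substantial inflation from off-target products. The 50 bp spacing is readily resolved on 2% agarose, and 200 seedlings give a 95% margin of about seven percentage points at worst. Report the result as retention in at least some first-leaf cells.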